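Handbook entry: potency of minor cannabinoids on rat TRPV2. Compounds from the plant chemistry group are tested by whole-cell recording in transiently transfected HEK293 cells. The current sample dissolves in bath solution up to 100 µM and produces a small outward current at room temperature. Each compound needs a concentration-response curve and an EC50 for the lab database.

1. In agonist-free solution, heat the patched cell once to about 60 °C at 5 °C/s. This sensitizes the channels.
2. Cool to 42 °C, below the heat threshold, and stay there. At room temperature, even primed responses can keep rising for minutes, so short applications underestimate them.
3. Record a baseline for subtraction, then apply ascending concentrations. Wait for each plateau, because the Hill fit assumes steady state.
4. Log the EC50 as apparent, for heat-primed channels at 42 °C. Evidence for this temperature is limited, so inspect every compound's plateaus.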